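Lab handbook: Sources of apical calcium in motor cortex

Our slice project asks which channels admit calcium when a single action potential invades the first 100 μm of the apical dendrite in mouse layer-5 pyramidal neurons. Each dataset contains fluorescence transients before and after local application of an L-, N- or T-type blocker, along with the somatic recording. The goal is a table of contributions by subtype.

Most people would first calculate 1 − drug/control. That assumes an unchanged dendritic spike. Here, ML218 plus NNC 55-0396 lowers the spike, while N-type block widens it through lost BK activation and can raise calcium. Steps 2 and 4 therefore matter most.

1. Record calcium with 2 mM Cal-520FF at about 20 kHz. Fit ΔF/F with a product of sigmoids and differentiate, because the slope estimates the current's time course.

2. Image voltage at the same site for every blocker, with identical delivery, because the soma can miss dendritic changes. Use separate cells if needed. Load JPW1114 for 30 minutes, repatch without dye, record at 20 kHz, correct bleaching, and average about four trials. Comparisons are relative, so skip millivolt calibration.

3. Compare heights, then align peaks and subtract control from drug. Test differences at 0–0.5, 0.5–1 and 1–2.5 ms after the peak against prestimulus noise. Use 8–10 cells because individual records are noisy. Widening in the first window suggests tight BK coupling, whereas L-type or SK block acts later.

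4. If calcium rises or the spike widens early, apply 1 μM iberiotoxin before the calcium blocker to remove BK's influence. Compare 1 − (signal with both)/(signal with iberiotoxin) with the blocker's effect alone. A reversed sign supports coupling, while similar reductions suggest little BK distortion. The estimate applies to the broadened spike.

5. If the spike shrinks, report both reductions and leave the share unresolved, because other channels probably opened less too. Follow up with a chemically unrelated blocker.

Enter a share in the table only for selective block with an unchanged local spike. Without voltage data, list unranked drug-sensitive fractions and note that spike changes may contribute. The evidence is limited and labs disagree, so verify both signals here and after any change of species, cell type or location.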